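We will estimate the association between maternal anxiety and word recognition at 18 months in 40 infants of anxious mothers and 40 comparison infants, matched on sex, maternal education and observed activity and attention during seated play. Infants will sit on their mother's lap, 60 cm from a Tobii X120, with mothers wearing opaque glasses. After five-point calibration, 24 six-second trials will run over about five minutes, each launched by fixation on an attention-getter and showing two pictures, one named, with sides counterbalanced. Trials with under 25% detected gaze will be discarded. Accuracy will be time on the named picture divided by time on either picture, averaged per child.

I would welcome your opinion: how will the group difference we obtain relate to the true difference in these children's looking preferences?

My first thought is that one group might fidget more and lose more gaze data. But the score divides target looking by looking at either picture, so lost samples leave both numerator and denominator. If I take 3 seconds on target and 2 on the distractor, then lose 40% of each, I still get 0.60. With sides counterbalanced, poorer tracking on one side largely cancels too.

Bias needs loss that depends on which picture is being viewed, or on the moment in the trial, and that also differs between groups. To turn 0.60 into 0.57, one group would have to lose about 12% more of its target looking than its distractor looking. I find that unlikely with matched activity and attention, the same seating and a fixation starting every trial.

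Could patience run out? Five minutes is manageable at this age. Even keeping 14 trials rather than 20 would raise a child's trial-sampling error by only about 20%, without systematically shifting the mean.

So I expect your difference to track the true difference in looking preferences, in direction and approximate size. Assuming a between-child standard deviation of roughly 0.08, its standard error will be about 0.018, probably exceeding any tracking bias. I would report retained trials and detected gaze by group alongside it.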